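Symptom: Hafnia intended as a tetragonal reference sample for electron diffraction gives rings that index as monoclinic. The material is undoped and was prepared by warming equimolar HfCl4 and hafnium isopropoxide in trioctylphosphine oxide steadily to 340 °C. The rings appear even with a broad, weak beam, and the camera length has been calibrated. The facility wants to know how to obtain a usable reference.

Remedy: Remake the sample, keeping the precursors out until heating is complete. Steady warming produces monoclinic rods, probably because crystals start forming before the final temperature is reached. Bring 10 g of degassed trioctylphosphine oxide to 340–390 °C under argon. Then add 2 mmol of each precursor, premixed dry, in one portion with strong stirring. Work shielded in a hood, with an argon counterflow. Both ends of this range yield tetragonal dots, and the upper end gives slightly smaller ones. Check the new pattern before adopting it, remembering that cubic hafnia looks very similar at this size.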